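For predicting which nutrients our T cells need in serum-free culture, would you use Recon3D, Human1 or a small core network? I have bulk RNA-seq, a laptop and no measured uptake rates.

I would use Human1. Serum-free requirements often involve lipids, vitamins and cofactors, which small core networks mostly omit, and Human1 has well curated gene rules with Ensembl identifiers that suit your RNA-seq. A laptop is enough. Recon3D is the better choice if your group already has a working pipeline for it, while a core network suits questions confined to glucose, glutamine and energy metabolism. If you use Recon3D 3.01, first pool real acyl-CoAs into Rtotal-CoA and make it interconvertible with Rtotal2-CoA and Rtotal3-CoA, or its inability to make these generic acyl groups will look like a lipid requirement once sinks are closed.

Take a current Human-GEM release and build a T cell model with ftINIT in RAVEN, which needs MATLAB and Gurobi (free for academics). About 1 TPM is a usual starting threshold. Use expression data from the state you intend to culture, since resting and activated cells differ greatly, and retain the essential metabolic tasks. If you only have Python, start with the full model in COBRApy and use expression to flag doubtful synthesis routes.

Allow uptake only of your medium's ingredients, plus oxygen and water, and confirm that the model grows but cannot make ATP without nutrients. If it won't grow, test each biomass precursor separately to find what is missing. Then remove nutrients one at a time, followed by pairs that can substitute for each other, such as serine and glycine. Without uptake rates, treat the results as yes or no predictions, and don't read optimal concentrations from them. Repeat at a few expression thresholds and prioritise the requirements that persist.

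Expect the model to miss nutrients that cells can make, but too slowly. Activated T cells depend on external glutamine, arginine, cystine and serine for full proliferation, so these make useful checks. It also won't capture the need for IL-2 or IL-7 and IL-15, or reliably predict the benefits of insulin, transferrin, selenium and albumin. Keep those in your base medium, then test the top ten or so predictions by dropout, measuring viable cell expansion from at least three donors.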